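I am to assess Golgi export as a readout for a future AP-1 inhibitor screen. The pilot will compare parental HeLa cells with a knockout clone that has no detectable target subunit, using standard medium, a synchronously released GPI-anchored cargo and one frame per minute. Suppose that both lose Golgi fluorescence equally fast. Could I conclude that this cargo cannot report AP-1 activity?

Most people would worry about leftover protein, but this clone has none detectable.

What bothers me is that I would see only departure, with nothing about the means. If a process has a fallback, disabling its usual machinery may change little. Nerves given a high dose of lidocaine release a signalling peptide even without the two ion channels needed at a lower dose, because another release mechanism takes over.

For me, AP-1 corresponds to those channels, and the fallback is tubules drawn out along microtubules. I would underrate AP-1 and discard a usable reporter.

So no: apparently unsorted tubules can keep exit speed normal when AP-1 is gone. I will run both lines with and without 10 µM nocodazole, starting four hours before release and continuing throughout. Provided that parental cells still export, a larger knockout-to-parent ratio of exit time constants in nocodazole would give me a screening window. I will also check untreated knockouts for tubules that mix my cargo with VSVG, which normally leaves separately.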